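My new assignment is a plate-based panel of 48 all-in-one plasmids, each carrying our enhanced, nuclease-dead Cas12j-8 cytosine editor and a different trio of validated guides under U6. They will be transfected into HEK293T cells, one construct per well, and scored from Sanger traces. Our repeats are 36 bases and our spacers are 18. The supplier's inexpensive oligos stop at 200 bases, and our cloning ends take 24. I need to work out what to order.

Each trio can fit on one oligo if I use only repeats and spacers. Allowing seven bases for initiation and termination, I get 3 × (36 + 18) + 7 + 24 = 193. Two tRNAs would push that to about 333.

My reason for paying for them would be that Cas12j cannot process arrays in vitro without active RuvC. But in transfected HEK293T cells, the dead engineered editor gets roughly single-guide performance from an unadorned three-spacer array. A 3′ HDV ribozyme appears dispensable too. Neither the plate format nor the Sanger readout creates a need for those parts.

Since few spacer combinations have evidence behind them, I will pilot several trios. I will compare each with its single-guide constructs, separately and mixed, using the same backbone and total DNA, and take editing ratios at matching cytosines. Faint Sanger signals will need amplicon sequencing.

If arrays and mixtures agree within replicate variation, I will order the rest. Only trios that lose to their mixture get a trial redesign, starting with spacer order or the 3′ end.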